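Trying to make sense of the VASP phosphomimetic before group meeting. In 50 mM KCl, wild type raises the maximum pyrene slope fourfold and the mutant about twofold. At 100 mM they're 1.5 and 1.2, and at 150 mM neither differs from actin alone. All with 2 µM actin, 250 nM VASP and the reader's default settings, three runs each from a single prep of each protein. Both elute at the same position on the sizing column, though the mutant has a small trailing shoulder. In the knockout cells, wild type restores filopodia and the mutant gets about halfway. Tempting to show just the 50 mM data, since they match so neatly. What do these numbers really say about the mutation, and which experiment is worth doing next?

They show that this mutant prep is less active at low salt, but can't yet pin that on the mutation. Your replicates are technical, and the shoulder could mean proteolysis. The 50 mM signal probably reflects mostly VASP's salt-sensitive nucleation, so the match with filopodia may be coincidental. Show all three salts.

Run the shoulder on a gel, then make fresh preps side by side. The experiment I'd do is barbed-end elongation at 100 to 150 mM KCl with profilin-actin, with and without capping protein, which is closer to VASP's job in filopodia. TIRF is best, though seeded pyrene assays will do.

A reproducible defect there would plausibly explain the partial rescue. If the proteins match, compare expression and tip localization in the cells. If both are inactive, cluster them on beads. Before ruling out nucleation at cellular salt, repeat your series at 37 °C and pH 7.0, since warmth and lower pH favor actin assembly, though they may not restore VASP's activity.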